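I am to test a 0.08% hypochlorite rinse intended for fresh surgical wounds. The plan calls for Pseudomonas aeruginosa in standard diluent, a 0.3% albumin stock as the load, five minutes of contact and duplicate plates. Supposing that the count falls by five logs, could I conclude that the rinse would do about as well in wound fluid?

I would be measuring death in a simple liquid and making a claim about a complicated one. Organisms often look more fragile under laboratory conditions, because some protection that they normally have is missing. Heartworm larvae grown in culture can be paralysed by far less drug than larvae from animals, probably because they grow up frail.

My bacteria would be missing something outside themselves, so it is the liquid that I need to fix. Exudate contains protein breakdown products, which probably use up chlorine more readily than folded albumin. With this rinse, low albumin can exaggerate killing by three to five logs relative to equally diluted acute exudate. That could be most of my result, so I couldn't draw the conclusion.

Could I just match the protein with the dirty load? No, because albumin plus erythrocytes can make the rinse look too weak. What the load contains counts for more than its protein total. I'll suspend the cells in broth with 20 g/L peptone, mix one volume with one of 3 g/L albumin, wait two minutes, and add eight volumes of rinse. That leaves 2 g/L peptone and 0.3 g/L albumin. Support for this recipe is thin, so I'll also request pooled acute exudate to check it against.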